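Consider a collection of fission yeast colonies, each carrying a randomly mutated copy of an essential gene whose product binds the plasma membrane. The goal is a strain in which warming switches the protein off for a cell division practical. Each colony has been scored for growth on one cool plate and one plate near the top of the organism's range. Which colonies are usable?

Growth requires activity above a threshold. Roughly, activity = functional protein × fraction bound to membrane. Warming lowers the first factor but may raise the second by changing lipids. Their product can therefore dip and rebound, which two temperatures cannot reveal.

Budding yeast boi1 alleles, obtainable on centromeric plasmids but not by integration, can fail at 35°C yet grow at 37°C, possibly through increased PI(4,5)P2. Whether fission yeast does likewise is unknown. So add intermediate plates about two degrees apart, keep cool-growing colonies that fail anywhere, and work where retesting confirms failure.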